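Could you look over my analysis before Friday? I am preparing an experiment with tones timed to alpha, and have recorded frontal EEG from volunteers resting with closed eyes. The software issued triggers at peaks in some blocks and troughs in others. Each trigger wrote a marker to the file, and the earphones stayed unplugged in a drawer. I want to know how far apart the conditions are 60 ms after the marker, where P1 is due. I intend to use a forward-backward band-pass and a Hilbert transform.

Your plan is suitable. Zero-phase filtering becomes misleading when a stimulus evokes a large response, which probably leaks backward and can make correctly targeted, opposite conditions look nearly aligned 60 ms later. With the earphones unplugged, your volunteers heard nothing, so there is no evoked response to leak.

Filter the continuous recording forward and backward around each person's alpha frequency, take the Hilbert angle 60 ms after each marker, and compare the conditions' circular means. Expect them to remain roughly opposite, with some extra scatter from natural frequency drift.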